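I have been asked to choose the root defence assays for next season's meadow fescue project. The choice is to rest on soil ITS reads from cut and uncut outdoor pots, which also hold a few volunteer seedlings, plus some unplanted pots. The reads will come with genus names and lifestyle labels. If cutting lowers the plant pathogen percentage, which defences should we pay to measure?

First I need to know whose response that percentage reflects. One taxon can supply most of a drop, and its host might be a volunteer. I'll find the dominant responder, refit without it, compare effect sizes and look up the leading taxa's hosts. Absence from unplanted pots won't identify a host, since shade, moisture and companions can differ too. If the effect fades, I'll attribute it mostly to that taxon and, if its host is uncertain, try examining each plant for infection. I'll choose assays only if the response involves plausible fescue pathogens.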